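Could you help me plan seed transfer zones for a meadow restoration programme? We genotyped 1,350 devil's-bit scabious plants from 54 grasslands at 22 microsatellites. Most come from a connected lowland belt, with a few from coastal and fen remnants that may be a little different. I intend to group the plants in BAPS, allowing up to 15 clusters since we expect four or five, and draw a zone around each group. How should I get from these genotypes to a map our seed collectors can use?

Secure the clustering before drawing boundaries, because any remnant population it overlooks will be folded into a lowland zone. Allowing 15 sounds ample, but BAPS also uses that number when forming its initial partition. With so many plants, subtle little groups can be lost at the beginning and stay lost in every repeat.

1. Treat each grassland as a group and cluster those groups. Ten runs with a maximum of 30 are a reasonable start for this much simpler search.
2. Write down the highest log marginal likelihood (logML). This is the score to match, since an arrangement of grasslands is also an arrangement of plants. Use exactly the same plants, loci and likelihood model throughout. Given a uniform prior, exp(logML_A − logML_B) gives the posterior odds favouring partition A over B.
3. Run the plant-level clustering several times. If its best score is lower, do not map it, however stable it appears.
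4. Increase the maximum in big jumps, such as 100, 300, 500 and 800, with repeats at each. Carry on until you have matched or overtaken the grassland score and improvement has ended. This is the crucial stopping rule, as a plateau short of that score is still a failed search. There is little evidence for any particular maximum, so watch your own logML values.
5. Where your installation allows, also begin a plant-level run from the winning grassland partition. It may get there with a much lower maximum.
6. Take the best partition overall, see whether both routes place the same plants together, and then estimate admixture. Document the maxima and both sets of scores.

Now plot membership by grassland and draft your zones alongside habitat information. Before giving a small cluster its own zone, check whether it consists of close relatives. If past sowing has thoroughly mixed the sites, their score is a weak test, and higher maxima matter more. Even a result that passes may not be the best possible partition.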